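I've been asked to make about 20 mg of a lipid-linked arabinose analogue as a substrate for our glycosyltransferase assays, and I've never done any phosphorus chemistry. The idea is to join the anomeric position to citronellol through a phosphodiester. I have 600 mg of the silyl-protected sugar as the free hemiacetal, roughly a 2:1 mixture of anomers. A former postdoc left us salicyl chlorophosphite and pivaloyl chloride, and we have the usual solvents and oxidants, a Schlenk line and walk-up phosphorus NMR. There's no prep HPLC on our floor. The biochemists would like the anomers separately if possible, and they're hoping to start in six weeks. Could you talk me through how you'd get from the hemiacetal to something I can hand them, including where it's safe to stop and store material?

I'd use the H-phosphonate route, piloting on 50 mg. Six weeks is realistic. Couple and oxidise in hindered 2,6-lutidine, because the usual pyridine can displace the phosphorus group from this reactive sugar, giving a glycosyl pyridinium salt.

- Treat the hemiacetal with salicyl chlorophosphite (1.3 equivalents) in dry dioxane/triethylamine, quench with triethylammonium bicarbonate and column. This salt is your best stopping point, keeping for weeks at −20 °C.
- Coevaporate from toluene, dry overnight and dissolve in dry lutidine. Add citronellol (5 equivalents), then freshly distilled pivaloyl chloride (2.5 equivalents). Follow by phosphorus NMR, allowing about a day, then add iodine (1.5 equivalents) in 50:1 lutidine/water at 0 °C. Once NMR shows phosphate near −2 ppm (about an hour), wash with thiosulfate, column and freeze. Plan on roughly 40% yield.
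- Desilylate with ammonium fluoride in warm methanolic ammonia, desalt on a C18 cartridge, lyophilise and freeze.

Keep 1% triethylamine in silica eluents, since acid cleaves anomeric phosphates. Try separating anomers at both protected stages; failing that, supply the mixture with its NMR ratio.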